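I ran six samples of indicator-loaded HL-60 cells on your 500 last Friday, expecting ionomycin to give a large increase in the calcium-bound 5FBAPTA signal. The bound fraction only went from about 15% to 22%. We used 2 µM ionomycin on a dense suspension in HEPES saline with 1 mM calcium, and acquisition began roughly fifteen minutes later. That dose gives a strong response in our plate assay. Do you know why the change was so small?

Most likely there was too little ionomycin per cell. It partitions into membranes, so 2 µM goes much less far at NMR densities, especially with any albumin present. The heavy 5FBAPTA load also buffers incoming calcium, and by fifteen minutes you may have missed an early peak.

Next time, titrate one sample to 10 and then 20 µM, mixing well and immediately collecting short blocks. A dose-dependent rise implicates ionomycin, a slow climb suggests buffering (load less ester), and a rise and fall means timing. If it stays low, add another 1 to 2 mM calcium, since dense, loaded cells can deplete the medium, or try fewer cells.

Check viability and run the supernatant afterwards, because leaked indicator binds external calcium and mimics a response.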